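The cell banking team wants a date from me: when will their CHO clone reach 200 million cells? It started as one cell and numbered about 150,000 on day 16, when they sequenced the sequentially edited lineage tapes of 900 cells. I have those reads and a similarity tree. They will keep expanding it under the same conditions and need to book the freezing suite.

The booking hangs on net growth r, since the remaining wait is ln(200,000,000/150,000)/r, or about 7.2/r days. If I lock that tree and re-time it with an editing model, r could more than double, probably because wrongly grouped cells drag divisions earlier. I'd then book less than half the wait they need.

My first choice is to fit branching and timing together in SciPhy, with a 16-day origin, per-tape rates and unequal insertion probabilities. But that could take two weeks, and the cells won't wait. I'll therefore build UPGMA from order-aware distances, stretch all branches by 16/root height, and fit birth-death-sampling on those fixed times, taking r as birth minus death. That needs steady editing and unsaturated tapes, which I'll check.

I'll estimate the sampling fraction too, using 900/150,000 only in a second run, since forcing it can skew r. The shortcut isn't widely validated, so exp(16r) must land near 150,000 and ln(2)/r must suit CHO cells. Then I'll offer a booking window, padded because my interval leaves out tree uncertainty.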